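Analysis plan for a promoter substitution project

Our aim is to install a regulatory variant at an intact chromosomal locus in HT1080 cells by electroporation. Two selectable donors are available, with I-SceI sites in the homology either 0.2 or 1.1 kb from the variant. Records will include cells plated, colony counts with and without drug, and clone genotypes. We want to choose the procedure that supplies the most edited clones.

Our default will be the 1.1 kb donor, delivered circular with a nuclear-localized I-SceI expression plasmid, because closer cuts often eliminate the edit. Conventional linearization beforehand may reduce integration roughly threefold and yield no targeting. Since supporting evidence is limited, we will compare intracellular cleavage, prior digestion and uncut donor at equal total DNA. Integration frequency will equal resistant colonies / (cells plated × unselected plating efficiency). We will rank procedures by that frequency multiplied by the targeted fraction and the fraction retaining the variant, because resistance alone does not demonstrate editing.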